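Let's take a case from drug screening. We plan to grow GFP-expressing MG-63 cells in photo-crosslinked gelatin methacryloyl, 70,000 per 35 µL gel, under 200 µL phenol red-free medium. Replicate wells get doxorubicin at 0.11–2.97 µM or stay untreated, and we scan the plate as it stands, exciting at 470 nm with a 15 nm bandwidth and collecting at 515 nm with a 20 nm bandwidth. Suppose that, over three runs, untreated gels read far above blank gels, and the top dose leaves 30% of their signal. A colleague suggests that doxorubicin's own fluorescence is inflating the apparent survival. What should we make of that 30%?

Let's imagine that the 30% turns out to be wrong, although the blanks and untreated gels looked fine. Neither contains drug or many dying cells, so those are the two places to look.

We do leave doxorubicin in the well, and 470 nm excites it efficiently. But its emission peaks at around 560 and 590 nm, while we collect at about 505–525 nm, where it emits very little. It is also a weak fluorophore, and binding to DNA quenches it further. To turn a true 20% into 30%, that faint spectral edge from 3 µM drug would have to supply a tenth of the signal of a gel seeded with 70,000 GFP cells. With untreated gels far above blank, that is unlikely.

Could the drug instead absorb our excitation light? Taking an extinction coefficient of roughly 10,000 per molar per centimetre and a path of up to about 0.7 cm, we get an absorbance near 0.02. We would lose at most about 5% of the reading, or one to two percentage points, and that would understate survival.

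Then we have GFP lingering in dead cells trapped in the gel. Soluble GFP escapes when membranes fail, but some could remain in the unchanged medium, and dying cells that are still intact will glow. The signal can therefore lag behind death, particularly at early times. Released protein spreads into nearly seven times the gel's volume, though, so we expect fluorescence concentrated in the gel to come mainly from intact cells.

We should take the blank-corrected 30% as a real drop to roughly a third of the untreated GFP-bearing cell mass, reflecting both killing and reduced growth. Doxorubicin's own fluorescence is very unlikely to inflate it appreciably at these settings. A cell-free gel with 2.97 µM drug would show our colleague this directly, and we expect it to read close to blank.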